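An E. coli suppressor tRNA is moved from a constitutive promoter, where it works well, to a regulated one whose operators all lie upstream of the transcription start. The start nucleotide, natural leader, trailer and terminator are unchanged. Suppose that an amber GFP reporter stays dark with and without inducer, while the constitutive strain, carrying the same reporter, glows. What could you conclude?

A faulty reporter is the obvious suspect, but the glowing constitutive strain excludes it. A promoter swap can also change the RNA itself, and a molecule that needs precise trimming may not tolerate new sequence at its end. A transcribed operator can abolish suppressor activity despite the presence of RNase P, a failure remedied by a hammerhead ribozyme cleaving just before the tRNA.

That requires the operator to be copied into RNA. These operators are upstream, and the precursor is identical to one that works, so there is no foreign extension for a ribozyme to remove. The ordinary reading stands: the regulated promoter most likely makes too little transcript under these conditions. Examine inducer dose and promoter strength next.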